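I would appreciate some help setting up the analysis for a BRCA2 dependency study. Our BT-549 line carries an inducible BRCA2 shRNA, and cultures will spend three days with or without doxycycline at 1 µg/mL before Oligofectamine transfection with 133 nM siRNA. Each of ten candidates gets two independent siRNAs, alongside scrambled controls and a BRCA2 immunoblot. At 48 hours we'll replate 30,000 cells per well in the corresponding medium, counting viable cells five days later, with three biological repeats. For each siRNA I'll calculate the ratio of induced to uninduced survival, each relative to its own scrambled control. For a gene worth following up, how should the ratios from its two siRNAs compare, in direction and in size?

I start with what the count responds to: the number of replated cells that attach, survive and divide over five days. Normalising each arm to its own scrambled control removes the growth cost of BRCA2 depletion and doxycycline alone. If a candidate had no interaction with BRCA2, its siRNAs would reduce survival by the same fraction in both arms, giving ratios near one even if they were quite toxic.

Could doxycycline pretreatment change silencing and so mimic an interaction? It would have to increase knockdown appreciably in the induced arm, for a gene whose effect on growth depends steeply on dose. I see little reason for 1 µg/mL to do that to lipid transfection. The induced hairpin could compete for the silencing machinery, but 133 nM siRNA is a generous dose, and competition would tend to weaken a hit. A general change in delivery would also shift most growth-inhibiting siRNAs together. I consider this unlikely to decide the result, and measuring target knockdown in both arms for the hits would settle it.

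Off-target silencing is more plausible at this concentration, and it could produce a low ratio by hitting an unrelated repair gene. That effect depends largely on sequence, though, so two independent siRNAs are unlikely to share it. Their agreement is the useful evidence.

For a gene worth following up, I would expect both ratios to fall reproducibly below one. They should be broadly comparable but need not be equal, since knockdown depth differs. Values of 0.5 and 0.7, for example, would be convincing, particularly if the stronger silencer gave the lower ratio. I would analyse log ratios paired within each repeat and keep the two siRNAs separate. One low ratio beside one near unity is unresolved and calls for a knockdown check or third siRNA, while opposite directions argue against a real dependency.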